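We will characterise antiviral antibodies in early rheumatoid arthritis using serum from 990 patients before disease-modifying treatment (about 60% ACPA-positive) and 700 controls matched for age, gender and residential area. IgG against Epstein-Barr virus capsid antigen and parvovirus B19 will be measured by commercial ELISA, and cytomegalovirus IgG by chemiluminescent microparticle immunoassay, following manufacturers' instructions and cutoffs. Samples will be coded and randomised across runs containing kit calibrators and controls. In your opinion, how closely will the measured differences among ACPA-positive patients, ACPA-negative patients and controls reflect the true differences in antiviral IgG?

The main thing that differs between your groups and could affect the assays is rheumatoid factor, which will be concentrated in the ACPA-positive patients. It binds the Fc region of IgG, so it could in principle cover antiviral antibody on the solid phase and obstruct the detection conjugate, lowering readings in that group.

To change serostatus, though, it would have to block most of the signal, since past infection usually leaves IgG well above the cutoff. The serum is diluted, the solid phase is washed, and the conjugate has several possible binding sites on each IgG. The well-known problem with rheumatoid factor is false positivity in IgM tests and bridging in sandwich assays, whereas indirect IgG assays are much less vulnerable. Any effect here is likely to be small and largely confined to sera with very high titres.

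Nonspecific IgG binding in inflammatory sera could push readings the other way. That would mainly affect a few borderline samples and is unlikely to move group prevalence much. Sampling before disease-modifying treatment also removes a major source of altered antibody levels.

The other consideration is range. Nearly all adults will be EBV-positive, so prevalence will discriminate poorly, and strong sera may exceed the assay's upper limit. That would compress differences in level, but you can see it in the data and deal with it by dilution.

I would expect the measured differences to reflect the true ones closely, particularly for seroprevalence, and reasonably well for levels within each assay's working range. Compare levels among seropositive people, and treat the units as specific to each assay. If a small difference becomes central to your conclusions, check whether it tracks rheumatoid factor titre within the ACPA-positive group. Otherwise I would proceed as planned, and regard a lower level in that group as most likely real.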